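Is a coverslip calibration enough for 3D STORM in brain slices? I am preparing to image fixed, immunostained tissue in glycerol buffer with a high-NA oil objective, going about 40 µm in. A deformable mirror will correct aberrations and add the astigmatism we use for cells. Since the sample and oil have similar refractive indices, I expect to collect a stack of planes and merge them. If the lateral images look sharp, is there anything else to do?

Yes, you need to increase the astigmatism with depth while keeping the adaptive correction.

Tens of micrometres into glycerol-mounted brain, an oil objective with fixed astigmatism loses z encoding, even with correction and a close index match. Spots lose their ellipticity and neighbouring planes cannot be stitched. Sharp lateral images tell you nothing certain about z. Higher-order spherical aberration surviving the correction is probably responsible.

A new calibration at 40 µm will not rescue you. Axial error is about the uncertainty in the x–y width difference divided by its slope against z. Recalibrating can remove bias, but the slope stays flat.

Here is how to proceed.

1. Record your curve of width difference against z near the coverslip. This is your target.
2. Simulate the point spread function at each imaging depth for your own optics and medium. I would start by modelling the index mismatch and subtracting only the modes your mirror corrects, then adjust the model as needed.
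3. At each depth, choose the astigmatism amplitude that makes the simulated curve match the target. This is the essential step, and the values must be calculated for your system.
4. Correct aberrations as usual, which still helps detection and lateral resolution, and add the chosen amplitude on top.
5. Acquire the planes, assign z and merge them.

This works down to 50 µm in fixed, antibody-stained rat cortex in glycerol buffer with a 1.49 NA oil objective. Deeper in those slices, background hinders correction and detection, and extra astigmatism cannot remove it.

If your set-up differs, check it by stepping tissue-embedded beads through known z positions near the coverslip and at working depth, with your usual correction and fixed astigmatism. Allow for focal shift. A clearly flatter deep slope shows lost encoding.

For your 40 µm stack, build the amplitude table before the first imaging session.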